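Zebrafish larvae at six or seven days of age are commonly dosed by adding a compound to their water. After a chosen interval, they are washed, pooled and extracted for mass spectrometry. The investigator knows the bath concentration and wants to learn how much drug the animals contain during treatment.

A steady bath does not ensure a rise to a plateau, because larval uptake and elimination can change during exposure. With millimolar valproate, anticipate about 1% of the bath within minutes, up to about 3% at an hour, and 1% or less overnight. Assuming continued accumulation can overestimate the last value more than tenfold.

Measure at 5 and 30 minutes and at 1, 3, 8 and 18 hours, with valproate standards spanning 0.1–10% of the bath. The evidence is narrow and results differ among laboratories, so verify each compound's curve before fitting a plateau.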